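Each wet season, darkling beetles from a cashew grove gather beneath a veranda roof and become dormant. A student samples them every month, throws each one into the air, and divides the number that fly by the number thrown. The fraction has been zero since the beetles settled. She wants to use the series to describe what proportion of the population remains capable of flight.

An observed flight requires both ability and a response to the test. Let A be the fraction able to fly, M the chance that a capable beetle tries to leave, and W the chance that it then leaves by wing. The expected fraction flying is

F = A × M × W.

Throwing may leave M near zero in dormant beetles, making F zero even when A is one. Larger samples cannot repair this. The test must raise M while keeping W high.

To raise M, use wetness, which rain-sheltering beetles can still avoid during dormancy. To keep W high, block walking. Together these requirements give a wet earthen tile, half covered by water in a tray and touching no wall. Place about 20 randomly sampled beetles on it, and count takeoffs within a fixed period chosen from a pilot. Tally water entries apart, and repeat monthly until after arousal.

Because M and W remain unknown, F estimates a lower bound on A. Evidence for the stimulus is qualitative and confined to one species, so check it against throwing on separate dormant groups.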